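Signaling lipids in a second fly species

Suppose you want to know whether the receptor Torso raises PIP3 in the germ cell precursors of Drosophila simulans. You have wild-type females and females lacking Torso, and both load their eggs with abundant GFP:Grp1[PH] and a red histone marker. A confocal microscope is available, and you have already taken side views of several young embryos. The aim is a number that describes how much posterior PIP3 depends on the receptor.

Measure individual pole buds against their own cytoplasm, and compare them at the same point in mitosis. The side views invite a simpler comparison of pole with trunk, but in D. melanogaster, strongly expressed GFP:Grp1[PH] can remain enriched at the poles without Torso, and can even spread. A real decrease may then look like no change or an increase. The sensor may bind other phosphoinositides when PIP3 is scarce, although this is untested.

Timing matters because Germ cell-less (GCL) already degrades Torso in normal buds, leaving little signal to lose. A decrease that is detectable at cycle 10 metaphase can be missed just two or three minutes earlier.

1. Glue embryos posterior end down. With a 60× oil objective, collect 20 µm stacks from the coverslip, in 1 µm steps, every 30 seconds.
2. Use the histone channel to align movies on cycle 10 metaphase, keeping the preceding 300 seconds.
3. Segment each bud and nucleus in three dimensions.
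4. Define cytoplasm as the eroded bud minus its nucleus. Define membrane as the dilated bud minus the eroded bud, with radii that cover the visible rim.
5. Keep membrane pixels brighter than 105% of the mean perinuclear cytoplasm.
6. Divide mean raw membrane intensity by mean raw cytoplasmic intensity. Average the buds to obtain one value per embryo per frame.
7. Plot the full time course, and compare embryos with a Mann–Whitney test at a time chosen beforehand.

The evidence for this timing is thin and comes from D. melanogaster, so check the pattern and choose the test time in a separate D. simulans pilot. Use true wild type as the baseline and, if available, gcl mutants as a high control. Vary the threshold, which can inflate weak ratios, and analyze a general membrane marker, in which a matching change would suggest geometry. Treat the ratios as relative, since they may include nonspecific binding.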